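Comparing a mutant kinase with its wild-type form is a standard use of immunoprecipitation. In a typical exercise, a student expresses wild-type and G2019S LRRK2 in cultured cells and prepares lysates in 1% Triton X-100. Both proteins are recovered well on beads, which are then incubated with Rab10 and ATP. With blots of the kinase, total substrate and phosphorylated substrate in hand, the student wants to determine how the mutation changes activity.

Triton is a concern for the related kinase LRRK1, which it yields in normal amounts but with low activity. That enzyme stays closer to recombinant activity in 0.3% CHAPS or 1% digitonin, although these roughly halve Rab7A extraction and so offer no advantage for lysate blots. The enzyme here is LRRK2, for which Triton lysis is routine, and one kinase's sensitivity should not be assumed for another. The student should keep the buffer, calculate (phospho-Rab10 / total Rab10) / LRRK2 signal, and report the mutant relative to wild type.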